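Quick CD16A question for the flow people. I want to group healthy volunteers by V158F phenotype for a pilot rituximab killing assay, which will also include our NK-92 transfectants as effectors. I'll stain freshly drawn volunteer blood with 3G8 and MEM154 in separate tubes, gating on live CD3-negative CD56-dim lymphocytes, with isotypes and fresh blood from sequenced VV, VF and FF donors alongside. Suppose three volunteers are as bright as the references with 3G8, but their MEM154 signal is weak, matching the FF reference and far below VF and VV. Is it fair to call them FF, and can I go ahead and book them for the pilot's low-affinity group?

MEM154 binds the V158 form of CD16A much better than the F158 form, while 3G8 sees both, so the question is whether anything besides that residue could make your volunteers look like the FF reference.

The obvious candidate is having less receptor. NK cells shed CD16 after activation, storage or thawing, and expression also varies between people and with gene copy number. Any of those could weaken MEM154 staining in a V carrier, but they would pull 3G8 down too, and your three are as bright as the references. Volunteers and references are also both fresh blood, so neither has a handling history that the other lacks, and both bring plasma IgG to the stain.

Could you be measuring different cells? Neutrophil CD16B and monocyte CD16A would muddy the comparison, but your live CD3-negative CD56-dim lymphocyte gate excludes those populations, along with the CD56-bright cells that carry little CD16. The antibodies cannot compete with each other in separate tubes. A poor vial of MEM154 would have dimmed the VV and VF references as well, and the wide gap below VF shows that the assay resolves the distinction you most need, between one V allele and none.

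The NK-92 transfectants do differ from primary cells in receptor density and background, which would matter if you were using them as staining standards. They are only effectors in the later assay, so they have no bearing on these calls.

That leaves a rare variant that disrupts the MEM154 epitope while sparing 3G8. Staining cannot exclude it, but nothing here suggests it, and FF is common enough that finding three among healthy volunteers is unremarkable. For a pilot grouped by phenotype, that small risk does not justify sequencing them first.

Yes, it is fair to call them FF by phenotype. Go ahead and book all three for the low-affinity group.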